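Seeing a drug dwindle in a tube of liver enzymes, a hasty reader would call all the loss metabolism. But a hydrophobic drug can dwindle even when the enzymes lack their essential cofactor, and nobody knows why this loss varies between preparations. Any overall change exaggerates one process if others also contribute to it.

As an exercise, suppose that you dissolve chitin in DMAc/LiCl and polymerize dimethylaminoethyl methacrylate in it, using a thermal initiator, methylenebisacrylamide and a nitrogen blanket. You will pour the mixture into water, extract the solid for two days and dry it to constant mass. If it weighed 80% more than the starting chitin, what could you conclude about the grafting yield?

The solution begins by recognising weight gain as another overall change. Grafting takes the place of metabolism, while formation of separate, insoluble polymer takes that of the background loss. Methylenebisacrylamide is a crosslinker, so such polymer is plausible, and extraction would leave it behind. You could report 80% added mass, but calling it grafting risks a large overestimate.

The pharmacologist can omit the cofactor to expose the background. Omitting your crosslinker would alter the reaction itself, so a separation is needed. When this chemistry is run on cellulose, even pourable mixtures can hold enough microgel to explain most of the apparent grafting, and its 30 µm particles are removable before water is added. For chitin, that remains a suspicion to test.

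Look for particles under dark-field illumination. Dilute a measured portion fivefold with DMAc/LiCl, try ten minutes at 1,450 × g, and filter through a 10–16 µm sinter before precipitating. Wash and dry the pellet, the filtrate's product and an unseparated portion, then weigh them and record infrared spectra. If microgel is responsible, the pellet should show ester without chitin's sugar bands, and the filtrate's product should carry much less ester per unit of chitin.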